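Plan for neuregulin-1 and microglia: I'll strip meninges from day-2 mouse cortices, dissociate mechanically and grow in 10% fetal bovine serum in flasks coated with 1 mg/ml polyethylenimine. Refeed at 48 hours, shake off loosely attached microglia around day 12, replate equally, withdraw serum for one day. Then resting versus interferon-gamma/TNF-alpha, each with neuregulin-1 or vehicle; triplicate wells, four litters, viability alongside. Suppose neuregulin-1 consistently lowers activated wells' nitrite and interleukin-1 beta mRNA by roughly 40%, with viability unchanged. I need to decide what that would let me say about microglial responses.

Your two readouts report on the whole well, so it is worth asking which cells produce them. Nitrite reflects accumulated nitric oxide production, and interleukin-1 beta mRNA comes from whatever you lyse. Astrocytes can detach during shaking, respond to these cytokines and carry neuregulin receptors, so they could in principle contribute.

However, a gentle shake at day 12 usually leaves the astrocyte sheet attached and yields roughly 95% microglia or better. If the microglia ignored neuregulin-1, the remaining 5% of cells would have to supply at least 40% of both signals and be silenced completely. That requires roughly thirteen times the output per cell, which is implausible given that microglia are strong sources of both. An indirect effect through a few astrocytes is conceivable but less likely than a microglial response. Staining spare wells for Iba1 and GFAP will document the purity.

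Fewer cells after serum withdrawal could also lower nitrite, but the loss would have to be large and specific to neuregulin-1. Equal plating and unchanged viability argue against that, and it would not explain a fall in mRNA normalised to stable reference genes. Likewise, interference with the nitrite colour reaction would leave the transcript untouched. With no real effect, you would expect activated wells to look much the same with neuregulin-1 or vehicle.

With both markers induced above your resting controls, you could say that neuregulin-1 reduces interferon-gamma/TNF-alpha-stimulated nitric oxide output and interleukin-1 beta mRNA by about 40% in cultured neonatal mouse microglia, without detectable toxicity. Keep the claim to those responses under serum-free conditions. Secretion of mature interleukin-1 beta, the receptor involved and effects in the intact brain would each need their own experiment.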